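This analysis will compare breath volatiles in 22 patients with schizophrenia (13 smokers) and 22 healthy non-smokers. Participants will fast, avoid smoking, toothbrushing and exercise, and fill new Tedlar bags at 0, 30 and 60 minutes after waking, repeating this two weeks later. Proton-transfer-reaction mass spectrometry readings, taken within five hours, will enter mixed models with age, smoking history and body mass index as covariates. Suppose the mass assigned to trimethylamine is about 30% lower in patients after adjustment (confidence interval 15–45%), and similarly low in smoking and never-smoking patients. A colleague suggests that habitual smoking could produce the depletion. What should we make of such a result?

The straightforward reading is that the signal assigned to trimethylamine is about 30% lower in patients, with reductions of 15–45% compatible with the data.

Smoking deserves a look because all 13 smokers are patients, and abstaining for a morning would not remove chronic effects. If it produced the depletion, however, the never-smoking patients should resemble the controls, and the smokers would need a reduction of roughly 50% to pull the whole group down by 30%. Adjustment for smoking history should also shrink the difference towards zero. Instead, the difference survives adjustment, and patients who never smoked are just as low as those who do. That subgroup has at most nine people, so its estimate is less precise, but a habit they never had cannot explain their low readings.

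The straightforward reading therefore holds. We will report lower breath trimethylamine signal as associated with schizophrenia in this sample and not explained by smoking, showing both patient subgroups beside the controls and treating it as a candidate marker for replication.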